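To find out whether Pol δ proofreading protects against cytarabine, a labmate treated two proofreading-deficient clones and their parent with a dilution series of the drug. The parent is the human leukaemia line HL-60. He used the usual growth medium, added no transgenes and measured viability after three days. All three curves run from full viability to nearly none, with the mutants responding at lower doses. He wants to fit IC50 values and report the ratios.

His approach is appropriate. Cytarabine comparisons need extra engineering when the host cannot efficiently attach the first phosphate to the drug. That happens in budding yeast, where human deoxycytidine kinase (DCK) and adenosine kinase together confer sensitivity to cytarabine and vidarabine, with no added transporter, on defined medium lacking thiamine, adenine, uracil and leucine. These cells, however, are HL-60. They make human DCK themselves, and the parent's complete killing curve shows that the drug enters and becomes active. He can keep his cells and medium and proceed with the standard analysis.

1. Subtract the signal of cell-free wells, then express each reading as a fraction of the same clone's solvent control.

2. Confirm that untreated cultures were still growing at the endpoint. Compare their doubling times, because a drug that acts in S phase can appear weaker in a slower clone.

3. Fit a four-parameter logistic curve for each line: viability = bottom + (top − bottom) / (1 + (dose / IC50)^h), where h describes the steepness. Check that the measurements define both plateaus.

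4. Obtain at least three independent runs, each with the parent alongside the mutants. Treat wells within one run as technical replicates.

5. Divide the parent's IC50 by each mutant's IC50 within each run. Average the logarithms of these ratios, calculate a confidence interval and convert back to fold differences. A value above one means that the mutant is more sensitive.

6. Report the two clones separately, along with the exposure time and viability assay. Agreement between independent clones supports a role for proofreading, and correcting the mutation would test that interpretation more firmly.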